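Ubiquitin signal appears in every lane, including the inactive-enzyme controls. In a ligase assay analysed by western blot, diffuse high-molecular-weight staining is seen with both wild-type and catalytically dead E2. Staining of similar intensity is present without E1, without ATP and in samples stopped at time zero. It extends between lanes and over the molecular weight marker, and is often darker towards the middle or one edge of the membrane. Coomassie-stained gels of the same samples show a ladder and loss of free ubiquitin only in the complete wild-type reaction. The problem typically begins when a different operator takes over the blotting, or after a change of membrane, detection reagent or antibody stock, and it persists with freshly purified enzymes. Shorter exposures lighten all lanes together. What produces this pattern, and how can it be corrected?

This is background from the blotting procedure. Reaction products cannot appear between lanes or over the marker, and the Coomassie gels show that the assay and its controls are working.

The likeliest cause is too much antibody, especially secondary, or a more sensitive detection reagent used at the old dilutions. Dilute HRP secondary to between 1:10,000 and 1:20,000, titrate the primary, and return to standard ECL. Next comes inadequate blocking or washing. Block for an hour in fresh 5% milk or BSA in TBS with 0.1% Tween 20, then wash four times for five to ten minutes after each antibody, with the membrane moving freely in its own tray. Patchiness also suggests drying or pooled substrate, so wet PVDF fully in methanol, keep it wet throughout, and drain the substrate before imaging.

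To distinguish these, process blank membrane pieces with both antibodies, secondary alone and substrate alone. Background with substrate alone implicates the membrane, reagent or trays. If it first appears with secondary, change that antibody's dilution or the blocker, and if it needs both, dilute or replace the primary. Clean pieces point to handling or transfer, so replace the transfer buffer, clean the pads and watch both operators run duplicate blots.

If background persists, return to the previous reagent lots or try nitrocellulose. Meanwhile, Coomassie staining remains a valid readout.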